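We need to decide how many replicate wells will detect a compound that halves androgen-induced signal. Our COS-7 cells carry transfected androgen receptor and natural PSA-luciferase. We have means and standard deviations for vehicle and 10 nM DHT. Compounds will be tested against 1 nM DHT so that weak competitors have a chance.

Light equals background plus induced signal S. Detecting a drop of S/2 with 80% power at 5% significance takes roughly 16σ²/(S/2)² wells per group, where σ is the standard deviation. Overestimating S tenfold therefore understates replication a hundredfold at fixed σ.

Scaling from 10 nM by receptor affinity can do exactly that, because PSA can rise steeply from near silence at 1 nM. This is not universal across laboratories, so measure S and σ at 1 nM first. Include a tandem-response-element reporter, which may respond well there, and size the experiment around the better performer.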